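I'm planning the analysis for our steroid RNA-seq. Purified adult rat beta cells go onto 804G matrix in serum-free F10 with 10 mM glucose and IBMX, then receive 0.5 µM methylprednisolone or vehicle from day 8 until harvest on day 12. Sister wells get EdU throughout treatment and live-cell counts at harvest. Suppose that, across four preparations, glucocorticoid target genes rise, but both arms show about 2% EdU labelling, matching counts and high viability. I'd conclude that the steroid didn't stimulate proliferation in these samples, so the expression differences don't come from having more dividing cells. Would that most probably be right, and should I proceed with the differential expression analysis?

My first concern is whether the cells could divide without the sister wells showing it. Glucocorticoids can plausibly recruit adult rat beta cells into cycle under these conditions, so I wouldn't assume a null result beforehand. Four days of EdU can also damage the cells that incorporate it, stalling their division and flattening the counts in a way that wouldn't happen in the RNA wells. But a cell has to enter S phase to suffer that damage, and it becomes labelled in doing so. Extra recruitment should still raise the positive fraction. To hide it, the extra labelled cells would have to die or detach almost completely, which fits poorly with matching counts and high viability.

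Could the cultures exhaust the label, or could the thymidine in F10 outcompete it? So few replicating cells should consume very little EdU. Competition would dim nuclei in both arms, and the 2% labelling shows that incorporation is detectable. Continuous exposure also covers an early burst that a final pulse would miss.

Next I wonder what eight days of conditioning have done. The cells have been secreting insulin and remodelling their matrix, which might change their readiness to divide. That would limit generalisation to fresher cultures, but the sister wells share this history with the sequenced ones. Loss of the steroid through metabolism or binding doesn't look important either, since its target genes rise. Fibroblast overgrowth should have appeared in the labelling or counts.

I think the conclusion is very probably right for these samples over days 8 to 12. With similarly small cycling fractions in both arms, a difference in dividing cells is an unlikely source of the expression changes. I would proceed with the differential expression analysis as usual, pairing steroid and vehicle by preparation.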